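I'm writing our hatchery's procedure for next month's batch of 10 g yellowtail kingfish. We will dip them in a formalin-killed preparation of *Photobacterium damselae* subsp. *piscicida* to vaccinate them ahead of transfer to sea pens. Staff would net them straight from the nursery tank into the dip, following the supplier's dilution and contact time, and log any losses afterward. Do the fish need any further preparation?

Your ordinary dip is right. Extra preparation matters when a brief bath of live bacteria must cause disease in small kingfish. This organism crosses skin and mucus poorly, so such challenges use a small tail cut, under anesthesia and with ethical approval, to make mortality depend on dose.

Your preparation is killed, and vaccination is meant to cause neither infection nor death, so there is no reason to wound the fish. Handle them gently, keep the water aerated, and vaccinate them intact as the supplier directs.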